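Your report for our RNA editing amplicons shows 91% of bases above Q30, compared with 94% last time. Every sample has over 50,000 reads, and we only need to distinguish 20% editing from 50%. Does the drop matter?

No, the drop doesn't matter for your comparison. A shift from 94% to 91% above Q30 is ordinary run-to-run variation, and both are good results. You can analyse these data as usual without resequencing.

Q30 corresponds to one expected error in 1,000 bases, and even Q20 is only one in 100, which is tiny beside the 30 percentage point difference you're looking for. With 50,000 reads, the 95% sampling uncertainty is less than half a percentage point either way at both editing levels. Variation between biological replicates will be larger, so base your statistics on those replicates rather than on read counts.

Keep the same trimming and filtering settings as last time so that the runs remain comparable. If you're setting them afresh, trim adapters, merge overlapping pairs if you have them, and count bases of Q30 or better at the target position. A few thousand retained reads per sample is ample.

As you go through the results, glance at the edited position in your untreated or no-guide control, which gives you the background from sequencing error and any endogenous editing together. If it sits at its usual level, go ahead and report the percentages.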